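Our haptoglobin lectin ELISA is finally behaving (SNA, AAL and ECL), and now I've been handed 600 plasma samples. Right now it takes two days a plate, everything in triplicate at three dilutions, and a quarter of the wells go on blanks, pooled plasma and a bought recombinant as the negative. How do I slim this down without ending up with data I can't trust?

Go to duplicates at one dilution per lectin. That means about 45 plates in total instead of 225.

Choose the dilution from your existing data, ideally where haptoglobin saturates the capture antibody, so signal reflects glycosylation rather than concentration. Measure haptoglobin separately to flag low or haemolysed samples. First check that the reduced format preserves the ranking of 30 varied samples.

Keep 12 control wells: duplicates of a blank, three pool dilutions, an independent QC plasma and the negative. Some yeast-made proteins bind ECL despite lacking galactose, so if your recombinant is from yeast, check that it reads near blank. If it doesn't, use haptoglobin digested with neuraminidase and β1-4-galactosidase for ECL. Normalise to the pool, and repeat samples with CVs above 15% or readings out of range.

Batch coat overnight and run four to six plates together. Randomise study groups across plates, run all three lectins from one thaw, and set aside enough pool and single reagent lots for the whole study.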